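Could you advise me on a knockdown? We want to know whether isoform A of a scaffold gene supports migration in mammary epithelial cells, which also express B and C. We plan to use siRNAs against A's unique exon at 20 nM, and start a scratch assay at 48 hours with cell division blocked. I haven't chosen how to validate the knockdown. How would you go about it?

The standard objection to a scratch assay is that proliferation can fill the gap, which your division block takes care of.

I would think more about assigning a function to one member of a family while its relatives share the same cell. That inference needs the relatives to hold steady, and living systems can readjust components that a reagent never binds.

For you, those are B and C. An siRNA matching only A will often raise or lower them reproducibly, usually by less than A falls, and a different siRNA may send them the other way. This might be compensation or an indirect effect of seed matches elsewhere. Either way, expect altered proportions among the three. If B supports migration and happens to drop, validating A alone would give it credit for B's job.

Test four siRNAs against A separately, alongside a non-targeting control, an independent control transfection and a pool against all isoforms. For every one, run qPCR for A, B, C and a shared region at 48 hours. Calculate levels as 2^(−ΔΔCt), and report each with the ratios A/B and A/C. Do three independent transfections, counting a shift as real when it recurs beyond the variation between controls.

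Keep an siRNA even if B or C moves, provided that A falls both absolutely and relative to them. If all drop about equally, call it whole-gene knockdown. Finally, knock down B and C in their own right, and compare closure with the levels and ratios. Your case is strongest if the defect persists whichever way the siblings move and differs from what their own knockdowns produce.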